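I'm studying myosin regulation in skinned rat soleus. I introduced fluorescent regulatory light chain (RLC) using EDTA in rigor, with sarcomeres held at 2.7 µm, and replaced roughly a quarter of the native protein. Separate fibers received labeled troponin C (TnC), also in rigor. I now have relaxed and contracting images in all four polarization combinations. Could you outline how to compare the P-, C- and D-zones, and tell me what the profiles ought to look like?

Expect the most RLC label in the P-zone and the most TnC in the I-band. Both lie largely outside overlap during exchange, where incoming protein probably reaches its sites more easily. You might expect strained rigor heads to give up RLC faster, but access seems to dominate. Either that argument or an assumption of even labeling would underestimate label near the filament center. Findings differ among labs, so verify the pattern in soleus as you go.

1. Map overlap as it was during exchange. It began at 1.35 µm minus your thin-filament length from the M-line. Measure that length in soleus, since longer thin filaments leave less of the P-zone exposed.

2. Image small beads to obtain the point spread function (PSF). A width around 470 nm merges the two P-zones, so you may see one central peak with no dark bare zone.

3. Fit total intensity using a separate density, ρ, for each zone, convolved with the PSF. Start nonspecific binding at 10%.

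4. Fit a uniform density too. Blur dims the filament tips by itself, so claim enrichment only if the zonal model describes the profile clearly better.

5. Convert the four polarization channels to P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament. Base your structural conclusions on this quantity, because it is normalized for intensity.

6. Fit the zonal values through observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Run this with both density models. The answers will probably be close, but confirm it.

7. Check that relaxed TnC has flat P2 despite its uneven brightness, and that sarcomere-averaged P2 agrees with a whole-fiber measurement.

8. If you have spare fibers, exchange them at a longer length. The accessibility explanation predicts a wider bright RLC center, although that prediction is still untested.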